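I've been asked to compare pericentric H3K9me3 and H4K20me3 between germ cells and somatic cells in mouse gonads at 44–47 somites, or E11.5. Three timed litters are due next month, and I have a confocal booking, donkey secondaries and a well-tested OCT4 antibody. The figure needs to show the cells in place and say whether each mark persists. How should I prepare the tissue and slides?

Mistaking one cell type for the other would be the obvious fear, but OCT4 will identify the germ cells.

What bothers me is that I may have to interpret a dark nucleus, with only a different sort of cell as evidence that the method worked. Sharing a slide guarantees the same treatment, but it doesn't guarantee the same response. If preparation makes a target harder to detect in one population, the artefact follows cell identity and looks just like biology.

For me, that would mean convincing somatic foci, underdetected germ cells, and a figure claiming disappearance where it should claim a decrease.

Routinely fixed E11.5 germ cells can give exactly this false loss for both marks. Epitope availability is the suspect, though that hasn't been proved. I would have guessed at overfixation, but additional fixation is what keeps the signal, and citrate retrieval alone doesn't save H4K20me3 in paraffin.

I'll fix for three hours in ice-cold 4% paraformaldehyde and cut cryosections, since H3K9me3 is unreliable in paraffin. After a PBS wash, the slides will go back into fixative for 30 minutes at 37 °C, then be rinsed and blocked, with no retrieval. I'll keep one litter's gonads fresh, dissociate them, and dry the cells down slowly in 1% paraformaldehyde with 0.15% Triton X-100 at pH 9.2. Any difference that goes into the figure must hold in those spreads too.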